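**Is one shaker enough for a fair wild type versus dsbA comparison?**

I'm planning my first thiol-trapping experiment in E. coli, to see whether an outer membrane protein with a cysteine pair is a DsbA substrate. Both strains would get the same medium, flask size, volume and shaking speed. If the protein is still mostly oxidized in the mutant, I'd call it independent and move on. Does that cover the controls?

**Best answer**

You also need a pair of cultures with limited oxygen. Some genuine substrates, OmpA included, stay substantially oxidized in aerated cells lacking DsbA. Much of that oxidation depends on oxygen during growth, presumably through air acting on the proteins directly. Matching your flasks gives both strains plenty of oxygen, so the mutant can still look deceptively normal. With oxygen restricted, those same proteins are far less oxidized in the mutant than in the wild type.

That describes a particular background in minimal medium, and I wouldn't promise it for your strain, broth or harvest point. Here is how to find out.

1. Inoculate wild type and mutant into your usual flasks and into 15 mL screw-cap tubes filled completely with the same medium. Make duplicates of all four cultures.
2. Cap the tubes tightly and leave them shut during growth. Closing up an aerated culture just before harvest won't do, since its protein has already accumulated.
3. Sample the strains at a comparable growth phase, directly into ice-cold trichloroacetic acid at a final 10% (w/v). For example, add 9 mL of culture to 1 mL of 100% (w/v) stock. Don't pellet the live cells first.
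4. Collect and wash the precipitate, then dissolve it in denaturing buffer containing an alkylating reagent such as AMS. This can all be done in air, but treat every sample identically.
5. Run a nonreducing gel, blot, and estimate the oxidized share of your protein in each lane.
6. Compare the strains within the flasks, then within the tubes.

The masking is partial and affects only some proteins, so your flasks may give a clear positive by themselves. If they show only a modest change, look at the tubes before moving on. If the gap is larger there and the wild type is still oxidized, treat your protein as DsbA-dependent and keep the tubes in your design.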